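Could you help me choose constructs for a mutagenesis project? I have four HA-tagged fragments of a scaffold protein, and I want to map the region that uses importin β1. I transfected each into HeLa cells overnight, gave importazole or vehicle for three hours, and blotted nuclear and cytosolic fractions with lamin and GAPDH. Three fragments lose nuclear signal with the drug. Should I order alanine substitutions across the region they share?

Hold the order until you know which losses reflect transport. Three hours of importazole can reduce the total amount of a transiently expressed protein, so a fragment could make your shortlist simply by becoming scarcer.

1. Start with your existing blots. Confirm clean fractions, then divide nuclear HA by lamin to get N and cytosolic HA by GAPDH to get C.
2. For each fragment, calculate R = (N_drug / N_vehicle) / (C_drug / C_vehicle). Values near one suggest that only abundance changed.
3. Run three independent transfections that include a non-nuclear HA protein under the same promoter, with and without drug. Its cytosolic loss estimates the general decline. Set aside fragments whose nuclear signal barely exceeds its nuclear background.
4. Blot treated and vehicle whole lysates for every construct. The decline is not seen in every system, and individual fragments may turn over differently from the control.

Redraw the shared region using only fragments with R consistently below one, provided the control lacks a similar nuclear loss. Keep those fragments even if their cytosolic bands weaken.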